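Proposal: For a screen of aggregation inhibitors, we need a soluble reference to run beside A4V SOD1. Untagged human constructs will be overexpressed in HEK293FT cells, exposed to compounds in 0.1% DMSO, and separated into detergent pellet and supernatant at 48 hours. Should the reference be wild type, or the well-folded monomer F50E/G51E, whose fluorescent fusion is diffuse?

Review: The second candidate's credentials come from measurements other than the one you will make. Folding, visible clumping and resistance to extraction are separate properties, so a control can pass two tests and fail the third. Here that would lift the bottom of your scale almost to the top, and make a workable screen appear useless.

Although nearly native when purified, untagged F50E/G51E pellets about as heavily as A4V under your conditions, possibly because it lacks the support of a second subunit. It needs no aggregating partner to pull it down, and its diffuse fusion gives false comfort.

Choose wild type, which barely pellets, and keep it untagged, because YFP can raise its insolubility without producing inclusions. Before adding compounds, set the assay's range from the pellet-to-supernatant ratios of wild type and A4V in DMSO alone.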